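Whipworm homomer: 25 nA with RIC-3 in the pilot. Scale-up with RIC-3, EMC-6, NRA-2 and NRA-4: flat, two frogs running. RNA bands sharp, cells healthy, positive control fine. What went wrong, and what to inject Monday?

My best bet is that pooling the helpers sank a marginal signal. Helpers that each raise a current can shrink or abolish it together, perhaps by upsetting assembly in the ER, so don't write off any of them yet. They may also have diluted the receptor RNA or competed for translation. On Monday, return to receptor plus RIC-3 and add them singly.

Inject about 15 oocytes per group from one frog, at 50 nL each:

1. Repeat the pilot exactly, with the original RNA if any remains.
2. Repeat it with the new RNA, since sharp bands don't prove good capping.
3. Try more receptor, around 30 to 50 ng, with 5 ng RIC-3, as excess RIC-3 can suppress expression.
4. In three separate groups, add 12.5 ng of NRA-2, NRA-4 or EMC-6, keeping receptor and RIC-3 at their pilot amounts. Split the NRA pair even though they are considered partners.
5. Inject RIC-3 alone to check that the 25 nA wasn't background.

Record on days 3 and 5 at -80 mV with fresh 1 mM acetylcholine, adding 1 µM atropine to block endogenous muscarinic responses.

If 1 works and 2 fails, remake the RNA. Your receptor may not benefit from any extra, so if nothing in 4 beats 2, drop them. Confirm any winner in a second frog, and keep a later combination only if it beats the best single addition, with total RNA matched using an unrelated cRNA. If 5 matches the rest, the pilot was background. If all are flat, try day 7, then sequence the clone and try whipworm RIC-3 or a partner subunit.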